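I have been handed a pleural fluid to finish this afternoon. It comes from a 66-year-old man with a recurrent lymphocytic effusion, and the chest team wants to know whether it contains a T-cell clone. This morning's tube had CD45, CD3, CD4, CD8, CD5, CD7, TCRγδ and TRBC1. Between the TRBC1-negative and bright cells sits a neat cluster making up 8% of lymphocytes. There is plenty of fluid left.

My first impulse is to circle that cluster and call it monotypic. But I would be choosing cells for their TRBC1 intensity and then offering that intensity as proof. Used alone, this antibody often produces false dim subsets, even in benign samples.

So I need a gate that ignores TRBC1. I will remove γδ cells and look for a population distinguished by CD3, CD4, CD8, CD5 or CD7. Then I will restain with TRBC1 and TRBC2 together, acquire at least 200 gated events, and confirm that the background T-cells split cleanly in two.

The number I want is TRBC2-positive events divided by TRBC1-positive events. Below 0.18 or above 5.7 means restriction, provided our own controls support those limits. If surface CD3 or TRBC remains weak, I will repeat with cytoplasmic staining.

For now I can only write: "TRBC1-dim subset, 8% of lymphocytes, possibly artefactual and indeterminate for clonality. Dual staining to follow." Even "clone of uncertain significance" would claim too much, although I have not excluded a clone either.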